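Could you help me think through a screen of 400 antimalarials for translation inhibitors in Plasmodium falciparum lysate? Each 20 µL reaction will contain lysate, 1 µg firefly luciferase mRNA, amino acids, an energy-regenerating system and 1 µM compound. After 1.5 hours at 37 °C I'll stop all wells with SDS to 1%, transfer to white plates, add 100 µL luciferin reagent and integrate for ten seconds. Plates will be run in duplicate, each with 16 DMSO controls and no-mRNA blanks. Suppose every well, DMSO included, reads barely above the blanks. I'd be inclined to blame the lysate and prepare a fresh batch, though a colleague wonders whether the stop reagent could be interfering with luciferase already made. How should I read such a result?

If I work backwards from a flat plate, I need a step that every well shares and that the controls cannot isolate. The no-mRNA blanks would look perfectly normal, and the DMSO wells would be dark whether luciferase was never made or was made and then destroyed. That points me to the stop.

Firefly luciferase must stay folded to produce light, and 1% SDS denatures it rapidly. Could dilution rescue it? Adding 100 µL to about 20 µL leaves roughly 0.17% SDS, which is still strongly inactivating, and I wouldn't expect useful refolding before the read. Weak lysate is a real possibility with Plasmodium, but even an excellent batch would give this result.

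So I think your colleague is right, and the plate says nothing about the lysate or the compounds. Before making more lysate, I'd split a completed DMSO reaction and read it with and without SDS, alongside purified luciferase treated both ways. I expect SDS to abolish the signal. For the screen, I'd stop with cycloheximide at roughly 100 µM, or simply add luciferin reagent and read on a consistent schedule. I'd suspect the lysate or mRNA only if the SDS-free reaction stayed dark while the purified enzyme glowed.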